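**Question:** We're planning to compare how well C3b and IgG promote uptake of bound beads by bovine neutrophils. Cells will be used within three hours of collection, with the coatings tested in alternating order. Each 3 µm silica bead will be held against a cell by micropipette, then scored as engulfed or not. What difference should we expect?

**Best answer:** People will warn you about ageing neutrophils, but alternating the order spreads that evenly. The larger issue is a pass-or-fail score under very favourable conditions, where barely enough looks the same as plenty. In worms, a partly defective loosening of the nuclear lamina can pass a detergent test, possibly because leftover phosphorylation is sufficient.

Holding the bead may be similarly forgiving, so you could see no difference and overrate one opsonin. With human neutrophils, the coatings can look alike by pipette even though bound C3b beads are internalized less efficiently in suspension; the cause is unproven, and for cattle I can only suspect the same discrepancy.

To find out, shake ten Atto647-oligonucleotide beads per cell for 10–25 minutes at the temperature of your pipette assay, with matched, subsaturating coatings. Chill, give half 1 µM complementary quencher for ten minutes, and fix. Rank the opsonins within each animal by the fraction of mean cell fluorescence that escapes quenching, corrected using free beads.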